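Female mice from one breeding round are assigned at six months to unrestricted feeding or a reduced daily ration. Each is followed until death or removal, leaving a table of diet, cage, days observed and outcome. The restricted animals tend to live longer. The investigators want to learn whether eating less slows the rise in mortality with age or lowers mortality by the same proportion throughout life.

Begin with how the deaths arise. Suppose a mouse alive at time t after assignment faces the Gompertz hazard h(t) = a·exp(bt). Taking logarithms and subtracting control from treated gives

log HR(t) = Δlog(a) + Δb·t.

Most deaths cluster around some time T, so the data fix this line best near T. Call its height there L. Then

Δb ≈ (L − Δlog(a))/T.

For a given benefit L, anything that lifts the fitted baseline must lower the slope. The baseline is sensitive to early deaths, which are scarce. A few extra among treated mice resemble slower aging, and a shortage resembles faster aging.

Real mice also differ in frailty, which the model ignores, and husbandry can shift the timing of deaths across a whole cohort. An estimated Δb thus contains a general effect, a cohort-specific shift and sampling error. Its standard error measures only the last. Adding mice or resampling cages cannot expose the shift, so classification requires independent cohorts. The procedure follows from this.

1. Lead with the better-determined results, the Cox hazard ratio and survival curves.
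2. Using mice alive at assignment, fit `flexsurvreg(Surv(t, event) ~ ration, anc = list(shape = ~ration), data = d, dist = "gompertz")` in R's flexsurv.
3. Since the estimates are linked, report the rate a and doubling time ln(2)/b together, with intervals. The shape is b.
4. Since the extremes tilt the line, overlay Kaplan–Meier curves, refit with delayed entry, and refit censoring the longest lives. Opposing changes in a and b suggest compensation.
5. With one cohort, report longer survival and leave the diet unclassified.
6. With another, fit separately and calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then its counterpart for Δlog(a). Classify only effects that recur in direction and size, and reserve "unchanged" for narrow intervals around zero.

The algebra is general, but the empirical support is narrow and cannot separate fitting artifacts from real dependence on conditions. These checks are precautions, and your own replicates are the test.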